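Being detectable is a lower bar than being functional, and confusing them inflates the success rate. Two examples show how.

After essential bacterial genes are edited, harmful variants linger in the pool, probably because surplus enzyme capacity postpones the damage. Sequencing early makes them look tolerated, and only further generations expose them.

Algae kept in darkness can preserve a respectable fluorescence ratio without measurable electron transport. The ratio describes potential efficiency, so someone must actually illuminate the cells and test sustained flow before calling them active.

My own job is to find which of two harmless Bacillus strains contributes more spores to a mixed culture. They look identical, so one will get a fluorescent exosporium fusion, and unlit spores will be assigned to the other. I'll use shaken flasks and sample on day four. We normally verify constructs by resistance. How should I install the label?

Our verification clears only the lower bar. Like a lingering sequence or a good ratio, resistance can persist without the outcome I need. Each tagged spore that failed to glow would be credited to its competitor.

I'll integrate one copy at the amylase locus. Replicating plasmids can yield many dark spores even when over 99% keep the marker, for reasons nobody has pinned down, while integration sacrifices brightness and labels over 90%. I'll also sporulate the tagged strain alone, score a few hundred spores picked in brightfield against untagged controls, and use that fraction to correct the mixed counts.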